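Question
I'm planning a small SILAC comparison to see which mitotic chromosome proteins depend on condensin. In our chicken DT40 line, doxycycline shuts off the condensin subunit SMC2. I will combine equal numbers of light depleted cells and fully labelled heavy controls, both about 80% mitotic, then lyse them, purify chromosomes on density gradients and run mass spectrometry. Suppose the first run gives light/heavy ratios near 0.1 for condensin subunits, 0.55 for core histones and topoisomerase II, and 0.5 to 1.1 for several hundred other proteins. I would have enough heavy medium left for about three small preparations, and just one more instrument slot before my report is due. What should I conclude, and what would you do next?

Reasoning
The histone ratio sets the baseline. Equal cell numbers gave only 0.55 as much light chromatin, which suggests poorer recovery of depleted chromosomes, consistent with their known fragility. Unequal mitotic indices cannot explain it, since both are about 80%, and incomplete heavy labelling is excluded and would raise the ratio anyway. Relative to histones, condensin is about 0.18, topoisomerase II is 1.0, and the other proteins span 0.9 to 2.0.

The tempting reading is that only condensin is lost, while many proteins are gained. However, the upper end of that range is a raw ratio near one, which is simply the ratio of the mixed cells. Cytoplasmic contaminants would sit there. So would genuine chromosome proteins that dissociate and rebind in the shared lysate, where light and heavy copies are about equally available.

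That second possibility threatens the purpose of the experiment. A protein that needs condensin but exchanges freely would bind mainly to control chromosomes, yet carry both labels and appear unchanged or enriched. Partial exchange could put it right beside the histones. The low condensin ratio gives no reassurance, because SMC2 shutoff leaves little intact light complex to exchange. Exchange is a risk here and has not been demonstrated, but neither renormalising nor repeating with swapped labels would expose it.

The remaining medium should therefore go to preparations in which the two populations never share a native lysate. Purify depleted and control chromosomes separately, side by side, denature them, and combine equal amounts by histone content. Start with about twice as many light cells to cover their lower yield, which costs no heavy medium. Since separate gradients add handling variation, make three independent pairs and run them individually if the slot allows, or pooled if it does not.

Proteins that now fall well below the histones become candidates for condensin dependence. For the present, the report can state confidently that condensin was depleted and that chromatin recovery was probably reduced, but it should leave the independence of other proteins open until the separately purified samples are measured.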